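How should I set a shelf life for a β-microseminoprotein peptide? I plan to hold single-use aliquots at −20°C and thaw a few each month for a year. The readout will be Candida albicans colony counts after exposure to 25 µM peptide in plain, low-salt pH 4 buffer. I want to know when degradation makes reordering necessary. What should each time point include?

Best answer: Repeated thawing, which most people would warn about, doesn't arise with single-use aliquots. But you are using lost function to stand for chemical damage. Function also disappears when an intact molecule holds on to an inhibitor, and a falling curve can't distinguish the two. Your expiry date could come out much too early.

Frozen stocks of these peptides can fail at pH 4 with no calcium in the recipe, yet kill again with EDTA, probably because it removes trace calcium from them.

Each month, run four conditions in replicate for four hours at 37°C: buffer, peptide, 25 µM EDTA, and peptide premixed with 25 µM EDTA. Plot peptide against buffer for activity as stored, and the mixture against EDTA alone for recoverable activity. Reorder only after repeated failure with EDTA, including a twofold excess with its own control, while known active peptide kills and EDTA alone does not.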